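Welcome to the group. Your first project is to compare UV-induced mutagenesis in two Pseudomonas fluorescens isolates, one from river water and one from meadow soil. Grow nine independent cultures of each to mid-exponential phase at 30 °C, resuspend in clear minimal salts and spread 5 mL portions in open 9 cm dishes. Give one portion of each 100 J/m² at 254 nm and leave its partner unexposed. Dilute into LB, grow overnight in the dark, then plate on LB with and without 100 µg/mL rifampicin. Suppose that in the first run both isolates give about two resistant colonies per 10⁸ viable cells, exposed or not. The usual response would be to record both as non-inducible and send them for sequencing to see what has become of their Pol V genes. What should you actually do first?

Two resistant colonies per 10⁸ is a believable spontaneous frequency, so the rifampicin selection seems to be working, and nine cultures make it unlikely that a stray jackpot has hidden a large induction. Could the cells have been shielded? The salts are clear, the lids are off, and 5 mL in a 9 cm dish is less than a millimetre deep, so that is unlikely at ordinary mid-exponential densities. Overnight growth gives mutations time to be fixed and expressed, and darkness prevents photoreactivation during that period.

What would I see if the dose had killed nearly everything? Your viable counts come after overnight growth, so a few survivors could refill the culture and conceal the loss. Mutants must be among those survivors to be counted. Even a hundredfold rise over your background means only one mutant per 500,000 cells, so a culture restarted from far fewer would usually inherit none. It would acquire spontaneous mutants as it grew and could look just like its unexposed partner.

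That shows the assay could hide strong induction, but not that it did, because nothing here measures killing. A feeble lamp or truly non-inducible isolates would give the same numbers, and sequencing would not tell you whether the exposure was suitable. Varying the dose and counting survivors would.

First repeat the experiment with each culture split across 0, 2, 5, 10, 20 and 100 J/m², keeping density and depth constant. Plate for survival immediately, under dim light, then regrow and score resistance at every dose, carrying at least 10⁷ survivors into LB wherever survival allows. If even the highest dose kills nothing, check the lamp. I am confident that the first run should be recorded as inconclusive, and that sequencing should wait until gentler doses with good survival have been tested.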